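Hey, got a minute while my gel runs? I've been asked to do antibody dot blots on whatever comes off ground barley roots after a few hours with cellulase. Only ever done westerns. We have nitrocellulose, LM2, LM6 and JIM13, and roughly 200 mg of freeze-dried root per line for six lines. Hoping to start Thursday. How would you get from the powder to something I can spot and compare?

Treat it as a western without the transfer.

1. Before Thursday, wash the powder twice with 70% ethanol, then acetone, and dry.
2. Weigh six 10 mg portions per line, three for cellulase and three for buffer alone, since much arabinogalactan protein dissolves anyway.
3. Shake in 500 µL of 50 mM sodium acetate, pH 5, with or without about 1 U purified cellulase, for four hours at 40°C.
4. Chill, spin cold and keep the supernatant, unboiled, on ice or frozen. Boiling may weaken all three signals, probably by precipitating protein-linked glycans, so compare heated and unheated buffer-only samples before using a heat stop.
5. Spot 1 µL neat, 1:5 and 1:25, with all lines on one membrane per antibody. Include an enzyme-only spot and dry for an hour.
6. Block in 5% milk/PBS, probe at 1:10 and develop as usual. Compare unsaturated spots within each antibody.

Check today that you have an anti-rat secondary, as all three are rat monoclonals.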